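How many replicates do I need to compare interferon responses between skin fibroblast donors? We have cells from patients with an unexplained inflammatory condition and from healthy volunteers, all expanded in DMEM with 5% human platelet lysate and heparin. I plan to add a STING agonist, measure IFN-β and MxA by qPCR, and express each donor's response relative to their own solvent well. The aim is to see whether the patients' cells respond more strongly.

The platelet lysate in your medium matters more than the replicate count. It can switch on type I interferon signalling, so your solvent wells may not be resting. A raised baseline compresses fold changes, while priming might exaggerate some responses. Either could distort a donor comparison, and more replicates would reveal neither. The evidence comes from one glioblastoma line and one product used with heparin, so you need to check fibroblasts yourself.

Split a few patient and healthy lines between your current medium and 10% fetal bovine serum (FBS) without heparin. Allow two or three passages, although nobody knows how long activation takes to fade. Then sample unstimulated cells at matched density and assay times, adding an FBS-plus-heparin arm. Measure phospho-STAT1, total STAT1, IFN-β and MxA in three independent cultures. Calculate 2^(−ΔΔCt) against each donor's FBS vehicle, because normalising within each medium erases the difference you are seeking.

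Confirm that added interferon and transfected poly(I:C) give clear responses. If lysate shifts the baseline or the response, run all donors in one FBS lot once their baselines have settled. Halving the lysate is not a dependable fix. If baselines are equally low and responses similar, keep your medium.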